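# A normal MT-CO2 band does not clear complex IV

## When one subunit stands in for a whole complex

In skin fibroblasts with a mitochondrial ribosome (mitoribosome) defect caused by partial loss of MRPL42, the immunoblot band for MT-CO2 (COXII) looks normal even though respiratory complex IV, which contains it, is deficient. Enzyme activity is low, as are nuclear-encoded COX4 (COXIV) and many other subunits. Restoring MRPL42 returns the COX4 band to normal, while MT-CO2 does not change.

MT-CO2 seems the ideal reporter because it is encoded in mitochondrial DNA and made by mitoribosomes, and it is the only complex IV marker in the antibody cocktail ab110411. Yet in these cells the cocktail shows the fall in the complex I subunit NDUFB8 and misses the complex IV deficit. On the cocktail alone, a combined deficiency therefore looks like an isolated complex I defect, even in severe disease. That could lead you to dismiss the causal variant, since a faulty mitoribosome is expected to affect several complexes.

## Why MT-CO2 might look preserved

Protein abundance reflects both synthesis and degradation. One possible reason is that residual translation is enough to maintain a long-lived protein such as MT-CO2. Alternatively, a saturated or cross-reacting band could conceal a real fall. Either way, the band cannot tell you that the complex is assembled or active.

## Add COX4 and enzyme activity

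Blot COX4 alongside the cocktail, because it reveals the deficit that MT-CO2 misses in these cells. This also rules out COX4 as a loading control. Use a separate membrane or detection channel, since COX4 runs close to NDUFB8. Measure complex IV enzyme activity as well, because COX4 is itself only one subunit.

Compare the patient-to-control ratios of MT-CO2 and COX4 in the same lysates, blotted within the linear range and normalized to total protein. Normal MT-CO2 with low COX4 flags a loss that the cocktail is missing.

## Other mitoribosomal defects

The pattern occurs in MRPL42-deficient fibroblasts grown in high glucose, and MT-CO2 can also stay normal in fibroblasts with MRPL49 defects. In fibroblasts with MRPL44 defects it can fall, so a low cocktail band remains informative. How often the band misleads with other genes or tissues isn't established, nor is whether COX4 is generally the more sensitive marker.

Whenever you suspect a mitoribosomal defect in fibroblasts, include COX4 and enzyme activity from the start. If all you have is a normal MT-CO2 band, treat complex IV as unresolved, and do not count the band against the variant or as evidence of a mild defect.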